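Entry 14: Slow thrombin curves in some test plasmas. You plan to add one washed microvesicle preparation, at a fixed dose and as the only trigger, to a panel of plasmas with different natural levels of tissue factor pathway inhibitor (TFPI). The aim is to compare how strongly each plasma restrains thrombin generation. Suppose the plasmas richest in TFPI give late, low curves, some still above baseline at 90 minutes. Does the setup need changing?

Slow curves are a fault when you need numbers from many weak vesicle samples in one normal pool. There, the pool's TFPI damps the trigger, and the remedy is to block it with antibody, omitting corn trypsin inhibitor and added phospholipid.

In your panel the vesicles are constant, and restraint by the plasma is the quantity of interest. Blocking TFPI would remove the effect you are measuring. Record unfinished curves as unfinished, without assigning them an area or dropping those plasmas. Keep TFPI active and compare the panel under identical conditions, as planned.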